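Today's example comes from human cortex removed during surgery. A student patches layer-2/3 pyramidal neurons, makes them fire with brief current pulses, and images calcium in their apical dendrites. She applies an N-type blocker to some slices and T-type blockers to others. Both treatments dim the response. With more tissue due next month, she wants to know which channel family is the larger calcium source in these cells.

A quick ranking would credit each family with everything its blocker changed, including entry through other channels if the spike changed shape. Consider proximal apical dendrites of mouse layer-5 neurons. There, ML218 plus NNC 55-0396 cuts calcium by roughly a third but also lowers the spike, leaving the T-type share unknown. N-type block raises calcium because reduced BK potassium current prolongs the spike. Even a net decrease could conceal some of that compensation.

Human evidence is thin and laboratories disagree, so you must test your own tissue. Load the voltage dye JPW1114 for 30 minutes, repatch without dye, and record at the calcium site at 20 kHz under identical drug delivery. Correct bleaching and average about four trials. For each blocker, compare spike heights and peak-aligned traces across 8–10 cells.

If the spike widens within the first half millisecond after its peak, retest after 1 μM iberiotoxin. The quantity 1 − (signal with both)/(signal with iberiotoxin) describes that broadened spike. If it shrinks, try an unrelated blocker. Until then, our student should report unranked drug-sensitive fractions and say that spike changes may contribute.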